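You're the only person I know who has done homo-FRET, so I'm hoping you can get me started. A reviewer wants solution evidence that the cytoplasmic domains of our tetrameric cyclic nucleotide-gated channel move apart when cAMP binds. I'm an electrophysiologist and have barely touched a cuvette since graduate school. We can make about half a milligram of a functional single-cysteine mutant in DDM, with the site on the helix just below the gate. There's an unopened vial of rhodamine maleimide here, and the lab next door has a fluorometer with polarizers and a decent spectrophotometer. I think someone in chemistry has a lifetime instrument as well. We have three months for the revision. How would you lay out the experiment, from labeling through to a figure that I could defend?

I would compare sparsely and heavily labeled channels with and without cAMP, recording both anisotropy and absorbance, but reading separation from anisotropy. Assuming yours is tetramethylrhodamine, nearby dyes often stack into quenched dimers. However, the usual maleimide has almost no linker, so stacking can increase as a tight helix bundle opens, probably because the dyes gain freedom to align. Your site could go either way, so treat stacking only as a marker of state.

Reduce the protein, then desalt into pH 7.2 buffer with 0.03% DDM. Label 100 µg portions at 10 to 20 µM subunits for two hours at room temperature, one with 0.1 dye per subunit and one with a fivefold excess from fresh DMSO stock. Quench with DTT and use size exclusion, because free dye hides in micelles. Measure incorporation on an SDS-denatured aliquot (0.4 to 0.6 dye per subunit suffices for heavy labeling), and check that labeled channels still function and cysteine-free channels stay unlabeled.

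Take absorbance spectra first. Stacking raises the 518 nm band relative to 555 nm. Then measure anisotropy at about 100 nM dye and 20 °C, exciting at 545 nm and reading at 580 nm. Subtract detergent blanks and have your neighbors show you how to measure the G factor, which corrects polarization bias.

Homo-FRET lowers anisotropy in the heavily labeled sample, and separation should raise it toward the sparse value. If the sparse sample also responds, dye mobility or lifetime is changing. Borrow the lifetime instrument either way and check that the mean lifetime is constant across all four conditions, since quenching or transfer to dark dimers can also raise anisotropy. If it has polarizers, record anisotropy decays too. Very fast transfer appears as missing initial anisotropy, which separation should partly restore.

For the figure, show spectra, anisotropy and lifetimes at both labeling levels, and a cAMP titration of anisotropy, ideally from three preparations with a binding-deficient control. Claim a change in proximity, since four dyes won't yield a clean distance. If a two-week pilot shows nothing, homo-FRET may be saturated in both states, so move the cysteine farther from the pore axis or approach an EPR lab about DEER.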